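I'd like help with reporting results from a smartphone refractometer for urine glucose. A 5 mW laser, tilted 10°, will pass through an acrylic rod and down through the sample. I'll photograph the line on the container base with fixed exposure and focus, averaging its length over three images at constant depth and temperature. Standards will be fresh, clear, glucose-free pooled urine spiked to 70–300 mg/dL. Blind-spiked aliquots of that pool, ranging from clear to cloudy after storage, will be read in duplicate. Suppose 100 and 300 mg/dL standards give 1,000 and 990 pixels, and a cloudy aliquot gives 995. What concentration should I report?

If we interpolate, 995 pixels gives 200 mg/dL. But our slope is 20 mg/dL per pixel, so a change of just 0.5% in line length shifts the answer by 100 mg/dL.

Now let's put particles in the beam. They dim the line and spread a halo around it, moving the apparent ends inward or outward depending on our threshold. We need only two or three pixels at each end to produce the entire difference from either standard, and visible cloudiness could easily do that. Fixed exposure, averaging and duplicates simply reproduce the bias, while clear standards cannot correct it.

We should also question the slope. An extra 200 mg/dL raises refractive index by roughly 0.0003, or 0.02%. Ordinary refraction would move a 1,000-pixel line by less than a pixel, so the ten-pixel difference may itself reflect depth or edge detection.

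We should report this aliquot as “not quantifiable because of turbidity”, with no concentration. We can centrifuge or filter it and reread it against identically treated, freshly poured standards, checking that the slope reproduces. Because microbes can consume glucose during storage and precipitation changes the dissolved solids, the reportable value should come from an enzymatic glucose assay.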